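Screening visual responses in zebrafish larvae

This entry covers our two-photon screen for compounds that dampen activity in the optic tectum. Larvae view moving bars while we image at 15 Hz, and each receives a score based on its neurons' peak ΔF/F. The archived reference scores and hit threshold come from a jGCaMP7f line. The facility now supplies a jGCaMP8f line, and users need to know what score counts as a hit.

1. Record untreated larvae of both lines with the screen's own bars and frame rate before calling any hits. Single-spike sensitivity cannot predict these scores, because fast signals peak between frames and probably accumulate less during firing. In mouse cortex viewing gratings at 30 Hz, jGCaMP8f gives roughly 0.4 times the jGCaMP7f peak, jGCaMP8m 0.85 times and jGCaMP8s 1.9 times, although all three respond more strongly to one spike. Those factors are not established for fish.
2. Keep age, baseline, background correction, cell inclusion and trial count identical, since each can shift the score.
3. Calculate expected score = archived score × (untreated jGCaMP8f score ÷ untreated jGCaMP7f score). This places the archive on the new scale.
4. Select responsive neurons by one-way ANOVA at P < 0.01 for an evoked increase. The old amplitude cutoff could discard real responses.
5. Set the hit threshold from the spread among vehicle-treated jGCaMP8f larvae. Otherwise, inert compounds may appear suppressive.
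6. Repeat the calibration whenever the stimulus or frame rate changes, because the ratio can depend on both.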